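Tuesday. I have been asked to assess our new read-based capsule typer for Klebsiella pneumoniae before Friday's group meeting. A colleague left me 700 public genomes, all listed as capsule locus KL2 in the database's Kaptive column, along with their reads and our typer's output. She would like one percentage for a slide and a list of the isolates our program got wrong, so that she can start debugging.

A quick percentage would charge our typer for every questionable database entry, and she might then "fix" correct answers. That column is somebody else's Kaptive run, and mine could differ. With Salmonella serovars, a few percent of stored calls can change on rerunning, enough to explain most of another tool's apparent mistakes. I don't know whether Klebsiella behaves similarly, so I need to measure it.

I'll run Kaptive on all 700, recording versions and settings, and calculate matches over isolates compared for each pair of sources. Then I'll see whether conflicts pile up on one alternative type.

Could I settle those by borrowing the closest core genome relative's type? No, because close relatives can carry different capsules. I need trees of the capsule genes, including confirmed references and undisputed isolates, plus separate clusterings of core allele profiles and gene content. I'll relabel where those and my rerun agree. Groups supported only by genome similarity stay unresolved, and I'll score with and without them. The slide will say concordance, since nobody has tested these capsules.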